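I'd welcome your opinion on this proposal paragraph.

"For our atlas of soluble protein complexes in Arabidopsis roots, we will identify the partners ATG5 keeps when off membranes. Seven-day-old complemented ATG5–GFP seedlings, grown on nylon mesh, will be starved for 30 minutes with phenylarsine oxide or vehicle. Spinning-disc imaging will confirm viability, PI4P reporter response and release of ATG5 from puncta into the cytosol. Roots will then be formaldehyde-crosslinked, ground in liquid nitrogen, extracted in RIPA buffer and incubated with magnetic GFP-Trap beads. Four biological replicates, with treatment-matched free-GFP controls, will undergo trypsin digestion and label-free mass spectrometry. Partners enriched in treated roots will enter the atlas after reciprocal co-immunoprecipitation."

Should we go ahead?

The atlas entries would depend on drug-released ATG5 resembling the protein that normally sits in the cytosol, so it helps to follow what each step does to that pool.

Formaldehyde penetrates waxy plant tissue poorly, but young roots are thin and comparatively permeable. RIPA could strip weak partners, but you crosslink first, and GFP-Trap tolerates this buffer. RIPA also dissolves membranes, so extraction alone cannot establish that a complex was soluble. The whole claim that these complexes are off membranes therefore rests on the images. What else could make puncta disappear? A spot requires many fluorescent molecules in one place. If lowering PI4P prevents phagophores from assembling or expanding after ATG5 has bound, the protein could remain spread across small membranes that a spinning disc cannot distinguish from cytosol. Viability and the PI4P reporter would look the same in either case.

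I cannot tell from the proposal which happens, but the difference decides what you would be cataloguing. With ATG5 still bound, formaldehyde would fix it to its membrane partners and RIPA would extract them together. Stalled complexes might even accumulate, so selecting proteins enriched by treatment could favour them. Reciprocal co-immunoprecipitation from a similar extract would confirm the association without saying where it occurred.

Before committing to mass spectrometry, I would fractionate treated and vehicle roots at the imaging dose and time. Use detergent-free buffer, pellet membranes from the cleared lysate at about 137,000 × g for 20 minutes, and blot ATG5 in total, supernatant and pellet with membrane and soluble markers. If it persists or rises in the pellet, the treatment cannot be described as releasing it. Then perform the pull-downs from membrane-free supernatant, and admit only partners confirmed there.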